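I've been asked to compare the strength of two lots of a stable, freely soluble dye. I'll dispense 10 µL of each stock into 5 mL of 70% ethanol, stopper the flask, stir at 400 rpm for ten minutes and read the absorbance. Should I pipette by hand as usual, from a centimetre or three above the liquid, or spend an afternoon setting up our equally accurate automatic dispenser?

By hand, the drops will fall different distances into a small stirred volume. That can change mixing time severalfold, probably because a faster drop plunges into the circulating liquid. With brisk stirring, a few centimetres can be worth as much as doubling the speed, although with weak stirring they may be worth nothing.

For this to bias my comparison, though, something must preserve a record of those first seconds, as a precipitating particle does. My dye stays dissolved and doesn't react. Even a drop placed on the surface should disperse within tens of seconds, and I'm waiting ten minutes. One flask may well become uniform sooner than another, but its final absorbance depends only on how much dye went in.

I'll pipette by hand, stir for the ten minutes, and read both lots against a solvent blank.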